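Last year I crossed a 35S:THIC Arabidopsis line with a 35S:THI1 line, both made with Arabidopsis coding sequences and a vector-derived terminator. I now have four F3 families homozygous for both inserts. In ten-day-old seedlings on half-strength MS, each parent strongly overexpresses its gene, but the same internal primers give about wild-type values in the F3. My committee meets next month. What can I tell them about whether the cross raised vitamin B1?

Tell them that both transgenes may still be active and that thiamin may be much higher, pending measurement. Single-gene lines usually overexpress visibly but gain little vitamin. With both genes, free thiamin can pass ten times the wild-type level while overall transcripts look ordinary. Your primers see native RNA too, and the plant appears to reduce it. A riboswitch explains this for THIC, but THI1 can drop without one.

Before the meeting, replate the families, parents and wild type, and split one harvest between RNA and metabolites. For each gene, pair a coding primer with one in the transcribed, vector-derived tail. Wild type should give nothing. Scale these signals to a weak confirmed overexpressor, and do not subtract them from your totals, which use another calibrator. Native repression has been inferred rather than shown, so add a native-only untranslated amplicon if you want to claim it.

Then obtain separate LC–MS/MS values for thiamin, its monophosphate and its pyrophosphate. Present free thiamin beside their molar sum, which may rise far less. Suspect silencing only where transgene RNA is undetectable and the chemistry looks wild type.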